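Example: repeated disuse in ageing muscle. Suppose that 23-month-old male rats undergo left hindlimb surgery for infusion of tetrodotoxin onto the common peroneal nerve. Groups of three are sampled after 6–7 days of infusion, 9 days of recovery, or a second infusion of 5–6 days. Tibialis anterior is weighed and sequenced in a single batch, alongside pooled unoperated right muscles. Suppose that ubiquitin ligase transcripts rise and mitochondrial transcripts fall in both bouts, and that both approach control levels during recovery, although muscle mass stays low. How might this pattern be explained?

I start with what the two measurements respond to. Sequencing reports each transcript's share of the RNA present at sampling, whereas weight reflects the accumulated gain and loss of protein, along with water and other tissue. Transcripts can reset within days of activity returning, but lost protein has to be rebuilt, so the two need not recover together.

Could changing cell composition give the same signal? An influx of inflammatory or connective tissue cells would dilute mitochondrial transcripts. However, it would also dilute muscle-specific ubiquitin ligase transcripts such as MuRF1 and atrogin-1, and the ligases rise here. Infiltration would have to be large, reverse during recovery and coincide with a separate ligase response. It may contribute a little, but regulation within the fibres explains the opposing changes more simply.

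I also wonder about surgery, since the control muscles were unoperated. If the nerve had been substantially damaged and activity had never returned, mass would stay low, but I would expect the inactivity signature to persist too. Its reversal when infusion stops, and its return with the second infusion, argue strongly for a reversible block. A few denervated fibres could hide in the bulk average, but would hardly explain the whole pattern.

Finally, could the apparent recovery come from the right leg drifting towards the left? The controls would have to develop a similar disuse signature. Those legs remain active and, if anything, carry extra load, so that seems unlikely.

My reading is that each block switches on protein breakdown and reduces the oxidative programme, and that restored nerve activity largely reverses both. Mass stays low because ending accelerated breakdown does not replace what was lost, and nine days is short for regrowth in 23-month-old rats, whose anabolic response to renewed use is blunted. The second bout then reactivates the same programme in an already smaller muscle. Transcriptional recovery has simply run ahead of tissue recovery, with no need to invoke a molecular memory.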